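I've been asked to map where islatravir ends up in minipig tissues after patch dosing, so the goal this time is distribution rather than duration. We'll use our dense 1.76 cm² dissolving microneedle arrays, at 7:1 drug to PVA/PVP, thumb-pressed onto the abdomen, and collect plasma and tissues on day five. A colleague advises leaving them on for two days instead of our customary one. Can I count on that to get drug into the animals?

Yes. For these patches at this site, 48 hours under a dressing dissolves most tips and keeps drug detectable in plasma for five days or more. With one day's wear, I'd pull away most of the poorly soluble load undissolved and get below 1% into the circulation, however promptly the formulation delivers in rats or excised piglet skin.

What I can't count on is an equal dose, since animals absorb anywhere from about a twentieth to three-fifths. I'll specify 48 hours, add serial bleeds and an intravenous reference, and interpret each animal's tissues against its own absorption.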